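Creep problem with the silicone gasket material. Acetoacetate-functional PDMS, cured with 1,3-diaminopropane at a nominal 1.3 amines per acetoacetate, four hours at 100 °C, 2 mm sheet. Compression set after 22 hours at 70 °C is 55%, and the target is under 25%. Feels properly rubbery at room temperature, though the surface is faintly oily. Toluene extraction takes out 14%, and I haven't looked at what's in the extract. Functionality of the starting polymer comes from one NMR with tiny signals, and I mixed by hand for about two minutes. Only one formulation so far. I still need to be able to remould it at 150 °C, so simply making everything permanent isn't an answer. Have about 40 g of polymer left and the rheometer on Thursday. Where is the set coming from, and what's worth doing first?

My best bet is the excess amine. Free amine drives the exchange, so the network rearranges while compressed at 70 °C, and excess diamine also leaves dangling ends. Uncertain functionality could put your true ratio well above 1.3. In that case, some singly attached 1,3-diaminopropane may also close onto its own enamine, forming a six-membered aminal that links nothing and can survive a vacuum bake.

- Fix the ratio first. Repeat the NMR with more scans, a long delay and an internal standard, then make 3 g batches at 0.95, 1.05 and 1.15. Add one with hexamethylenediamine at 1.05 as a control, since it is too long to favour that ring.
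- Poor mixing or undercure comes next, as 1,3-diaminopropane is volatile and mixes badly with silicone. Mix mechanically, cure covered, then post-cure for two hours at 130 °C under vacuum. Try that on an existing offcut too.
- Unfunctionalised silicone could explain the oiliness, though probably not all the set. Run an NMR of the extract. Plain siloxane means the polymer needs purifying, while enamine or acetoacetate signals suggest incomplete network formation.

On Thursday, run stress relaxation at 70 and 150 °C and about 1% strain, including an extracted, dried piece of the original. You want little decay over an hour at 70 °C and substantial relaxation within your moulding time at 150 °C. Confirm the winner with the full set test and a remoulding trial.

If set remains high, replace the diamine with tris(2-aminoethyl)amine at the best ratio to add branching. After that, try a small fraction of permanent crosslinks, kept below their own gel point so it still remoulds.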